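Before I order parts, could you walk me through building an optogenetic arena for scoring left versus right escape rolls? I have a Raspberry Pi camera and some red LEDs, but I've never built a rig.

Mount the camera above a 10 cm dish of 2% agar in a dark box, with diffused 850 nm lighting underneath. You'll need a NoIR camera and an infrared long-pass filter to block the red flashes.

Assuming you're using Chrimson, ring the dish with 625 nm LEDs, powered separately through a dimmable constant-current driver triggered by the Pi. Indicator LEDs are probably too weak. Borrow a power meter and aim for even illumination, adjustable up to about 1 mW/mm². Larvae roll toward nociceptive input, so if you're activating nociceptors, brighter light from one side could bias your counts.

Record retinal-fed larvae at 30 frames per second with fixed exposure and logged five-second pulses. Check that you can resolve the dorsal tracheae, which reveal roll direction. Score left and right relative to the animal, and film a handwritten R first to catch image mirroring.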